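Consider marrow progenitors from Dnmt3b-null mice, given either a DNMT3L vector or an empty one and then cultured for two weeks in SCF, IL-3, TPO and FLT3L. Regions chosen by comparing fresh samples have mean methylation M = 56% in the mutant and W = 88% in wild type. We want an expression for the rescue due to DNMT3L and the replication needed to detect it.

A treated culture's final methylation, T, is its starting level plus whatever culture adds plus whatever the transgene adds. Using T − M assumes that the middle term is zero. That is nearly true without DNMT3A, but these cells retain it and partly remethylate, apparently because cytokine culture keeps it plentiful.

Let culture close a fraction f of the deficit. The empty-vector arm then ends at C = M + f(W − M).

The transgene contributes only T − C, out of a remaining deficit of W − C. Its rescue is therefore (T − C)/(W − C), evaluated with the control measured at the same harvest.

If treatment reaches wild type at best, the largest effect is W − C = (1 − f)(W − M). At fixed variance, sample size varies inversely with the squared effect, so it is multiplied by 1/(1 − f)².

Taking f as 0.25 to 0.5 puts C at 64% to 72%. Plan for the latter, which leaves 16 points and demands about fourfold replication. Data on f are scant and this range is an assumption, so replace it with a full-length empty-vector pilot.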